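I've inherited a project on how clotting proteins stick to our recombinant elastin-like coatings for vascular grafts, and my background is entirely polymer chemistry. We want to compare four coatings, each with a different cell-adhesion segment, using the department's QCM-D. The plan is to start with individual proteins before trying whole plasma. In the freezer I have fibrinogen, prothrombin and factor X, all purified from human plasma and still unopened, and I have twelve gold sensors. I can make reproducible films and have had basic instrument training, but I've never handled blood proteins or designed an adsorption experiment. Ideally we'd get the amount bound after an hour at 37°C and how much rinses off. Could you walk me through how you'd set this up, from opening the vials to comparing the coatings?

Start with fibrinogen on one coating to learn the routine, then use three sensors per coating. Testing all three proteins will require stripping and recoating.

Use filtered, degassed 20 mM HEPES, 150 mM NaCl, pH 7.4, adding 2 mM CaCl2 for runs because prothrombin and factor X need calcium for their native conformation. Handle everything as potentially infectious. Thaw or dissolve fibrinogen at 37°C without vortexing, since it precipitates in the cold. Thaw the others quickly, or reconstitute as directed, and keep them on ice.

Factor X can carry traces of the active protease factor Xa, which might clip one adhesion segment and spare another, skewing your comparison. As a precaution, treat it with the irreversible inhibitor GGACK at 125 µM for 30 minutes on ice. Your coatings may be unaffected, which you can check by comparing treated and untreated protein on fresh films.

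Desalt each protein into buffer, because glycerol and salts give their own signals. This also removes free inhibitor. Then measure A280 and freeze single-use aliquots at −80°C.

Equilibrate the films at 37°C until drift is below about 1 Hz in ten minutes, as elastin-like coatings change hydration with temperature. Prewarm solutions to prevent bubbles. Flow 100 µg/mL protein at 50 µL/min for an hour, then rinse for 30 minutes. That uses 300 µg per sensor, so for scarce factor X use 10 µg/mL, roughly its plasma level. Rotate coatings among chambers.

Report mass before and after rinsing and percentage removed. Use Sauerbrey when dissipation is small and normalized overtones agree, and viscoelastic modeling otherwise. Both masses include trapped water.

If fibrinogen keeps accumulating with soaring dissipation, suspect fibrin formation from trace thrombin. Clean the lines and repeat with 1 µM PPACK, a thrombin inhibitor.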